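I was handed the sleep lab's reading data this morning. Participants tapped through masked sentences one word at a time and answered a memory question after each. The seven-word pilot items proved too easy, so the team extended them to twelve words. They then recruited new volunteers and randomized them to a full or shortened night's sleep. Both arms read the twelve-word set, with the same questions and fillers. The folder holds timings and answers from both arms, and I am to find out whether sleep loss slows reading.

The extension makes me pause, so let me check who is being compared with whom. Adding material can make people move through the original words in about a quarter less time, despite having more to remember. If the pilot were serving as the rested baseline, that could hide a slowdown from sleep loss or even reverse it.

But the rested arm read the same twelve-word sentences as the tired arm. The items changed before anyone was randomized, and the pilot plays no part in my contrast. Length cannot be confounded with sleep here, so I can do the standard analysis.

I will code rested as −0.5 and restricted as +0.5, standardize trial, and fit log(RT) ~ sleep * trial + (1 | participant) + (1 | item), keeping whichever random slopes the data support. From the sleep coefficient b, I will report 100 × (exp(b) − 1) as the percentage change, with an interval. The memory answers get a logistic mixed model. If the restricted arm is reliably slower, I will report that sleep loss slowed reading.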